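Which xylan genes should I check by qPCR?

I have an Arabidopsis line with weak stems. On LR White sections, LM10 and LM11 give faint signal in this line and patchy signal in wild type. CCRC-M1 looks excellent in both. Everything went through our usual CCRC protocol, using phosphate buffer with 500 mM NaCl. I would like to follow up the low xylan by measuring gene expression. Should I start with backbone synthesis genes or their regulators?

Hold off on primers, because these images do not establish low xylan. LM antibodies can bind inconsistently in 500 mM NaCl, even while CCRC antibodies perform well. Since LM10 and LM11 come from rat and CCRC-M1 from mouse, this can also pass for a bad secondary.

Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for all LM buffer washes and for diluting the anti-rat secondary. Leave CCRC-M1 on separate slides in its current buffer.

Support for this change is informal, so compare both salt levels on replicate neighboring sections of each genotype. Fix the lots, dilutions, timing and exposure, and include known positive tissue and no-primary controls in each buffer.

If specific labeling returns, redo the genotype comparison at 100 mM. If even the positive tissue fails in both, examine the secondary and primaries. If your line alone stays faint at 100 mM, it has fewer accessible epitopes. Masking or substitution could explain that, so check wall sugar composition before choosing genes.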